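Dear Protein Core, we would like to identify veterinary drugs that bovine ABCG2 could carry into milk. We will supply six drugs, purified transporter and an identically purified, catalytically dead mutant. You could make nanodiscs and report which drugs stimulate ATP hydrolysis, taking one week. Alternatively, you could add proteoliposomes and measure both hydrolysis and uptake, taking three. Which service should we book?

Contaminating ATPases would ordinarily be our first question, but your dead mutant will account for those. The harder issue is that the shorter service defines a substrate against a baseline that the preparation itself can shift. When reconstitution hastens a transporter's unloaded turnover, a molecule being carried may hold it below that pace.

Your hit list would then omit drugs that slow the discs, and you might judge them unlikely to be pumped into milk when they are.

We cannot say that the bovine protein behaves this way, but the human one does. Its substrate topotecan raises hydrolysis in liposomes and lowers it in nanodiscs, probably by making closure slower. Estrone-3-sulfate still raises the disc rate, so there is room to go faster, and a successful positive control would not protect you.

Please book the longer service. We will test each drug in both formats, starting at 50 µM with 2 mM ATP and 10 mM MgCl₂, beside drug-free, stimulator and inhibitor controls. We will report absolute rates, and take all six drugs into the uptake assay, whichever way they move hydrolysis.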